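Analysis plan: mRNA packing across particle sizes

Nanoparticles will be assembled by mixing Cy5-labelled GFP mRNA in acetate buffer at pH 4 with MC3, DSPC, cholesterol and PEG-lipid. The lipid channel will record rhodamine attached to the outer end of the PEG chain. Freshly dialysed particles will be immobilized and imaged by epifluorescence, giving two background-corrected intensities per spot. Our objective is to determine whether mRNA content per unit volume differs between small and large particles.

A hasty report would mistake a rising Cy5/rhodamine ratio for denser packing, although uniform packing already doubles a volume-to-area ratio when radius doubles. A flat ratio would be expected with premixed Rhod-DOPE, which tracks volume, probably because cationic lipid draws the anionic dye inward during acidic assembly. Our rhodamine is on PEG-lipid, which stays at the surface, so the conventional area treatment applies. We will calculate relative radius as √rhodamine and packing as Cy5/rhodamine^1.5, then plot packing against radius, counting empty particles separately. A level trend will indicate uniform packing.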